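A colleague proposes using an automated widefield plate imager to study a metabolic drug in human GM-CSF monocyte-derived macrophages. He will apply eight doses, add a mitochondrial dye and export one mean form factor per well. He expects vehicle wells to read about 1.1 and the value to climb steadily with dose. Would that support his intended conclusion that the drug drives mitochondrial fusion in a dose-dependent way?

The plan would support a dose-dependent loss of circularity, but it would not show fusion. A vehicle reading of 1.1 means that the objects are almost round, since perimeter²/(4π × area) equals 1 for a circle. Lengthening, budding and the blurring together of adjacent dots all push that number upward, whichever microscope takes the picture. Any of them could increase with dose, so a tidy curve does not distinguish them.

The main revision is to keep the images and export length and area for individual objects, comparing each dose with vehicle wells from the same day. Make a shuffled, unlabeled gallery of high scorers and classify them. Smooth tubules of greater length argue for elongation. Little dumbbells or budded bodies surrounded by smaller pieces argue for fission. Rerun the segmentation at nearby thresholds, where splitting clumps suggest merged neighbors, bearing in mind that slender bud necks also split.

If the gallery is inconclusive, try live imaging at an effective dose. Run the plate with these additions, and let size and shape determine the claim.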